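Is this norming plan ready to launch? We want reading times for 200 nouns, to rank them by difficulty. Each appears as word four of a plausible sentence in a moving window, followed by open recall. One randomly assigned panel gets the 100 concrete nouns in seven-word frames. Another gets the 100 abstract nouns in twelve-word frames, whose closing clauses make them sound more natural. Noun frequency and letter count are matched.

Best answer: Look at what each noun is carried in. You will put all the scores on one scale, but half come from larger units than the rest. Time spent on one part of a task can depend on the size of the whole, possibly because people spread their effort more thinly when they see more ahead. The masked line would give your readers that preview, though its role hasn't been tested.

Your abstract nouns all sit in the bigger frames, so they are likely to look easier than they are. A real advantage for concrete nouns could vanish or reverse, and anyone using your ranking would inherit the error.

In moving-window reading, the very same words can go by about 25% faster when the sentence is lengthened, mostly after them. Testing recall on every trial doesn't prevent it, even though there is more to remember. Matching the noun and its position is therefore not enough.

Before launching, extend the concrete frames to twelve words with equally simple clauses, keeping the noun fourth. Give each panel half of each noun type, with the same trial count and the same proportion of questions about the noun. Then build the ranking from log reading times in those equal-length frames.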